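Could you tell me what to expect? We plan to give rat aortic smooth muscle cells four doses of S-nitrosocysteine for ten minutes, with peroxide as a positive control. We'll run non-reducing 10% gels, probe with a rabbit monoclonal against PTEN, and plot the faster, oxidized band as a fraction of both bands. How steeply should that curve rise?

Your fraction relies on one detector to count a molecule before and after it has been altered. A detector tested on one version can overlook another that lacks the feature it recognises. A standard DNA test for livestock-associated staphylococci does this: it recognises the lineage common in Europe, and labels a separate Chinese animal lineage as human.

Your antibody is that test, and peroxide checks it only against peroxide's product. Any other product it misses drops out of the fraction, so the curve could stay nearly flat while oxidation climbs.

With at least one common monoclonal, S-nitrosocysteine does fade the reduced PTEN band without giving a matching oxidized band, probably by masking the epitope. Plot loss of the reduced band instead. Divide it by the lane's total-protein stain to get R, and calculate 100 × (1 − R_dose/R_untreated). Also split each SDS lysate three ways, for vehicle, 20 mM DTT or 20 mM ascorbate, for 30 minutes at 25°C in the dark. Look for DTT to restore the band while ascorbate does not, which supports a disulfide.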